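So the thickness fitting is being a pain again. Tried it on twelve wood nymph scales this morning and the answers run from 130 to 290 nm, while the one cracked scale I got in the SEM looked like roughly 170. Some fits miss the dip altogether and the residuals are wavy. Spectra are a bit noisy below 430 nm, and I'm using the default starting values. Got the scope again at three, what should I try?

My best bet is that the default starting values are sending the fit into wrong minima, which you can test before three. Refit this morning's spectra over 450 to 700 nm, stepping the starting thickness from 80 to 350 nm in 10 nm increments and keeping the lowest error. Fix the index at 1.56 and allow only a positive amplitude and a small offset. An ideal 170 nm film has its dip near 530 nm, and fitted thickness is roughly the dip wavelength divided by 3.12 for that order.

Overlay the twelve raw spectra too. If the dips line up, the spread comes from the fitting. If they differ, you have real variation or tilted scales.

At the scope, take fresh dark and mirror references, lay single scales underside up, and use a small spot on a flat, evenly coloured area. Close down the aperture stop and average more scans without saturating. Measure one scale five times, repositioning each time, and aim for agreement within about 5 nm.

If the residuals stay wavy, pigment or the upper surface is probably contributing, so try paler scales or use the dip position alone. Don't force everything to 170 nm, since one cracked edge is only a rough guide. Real laminae can also reflect redder than the ideal film, so good fits may settle nearer 190 to 195 nm, with the dip around 600 nm. That offset doesn't appear on every setup, so save a measured scale for the SEM and compare directly.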